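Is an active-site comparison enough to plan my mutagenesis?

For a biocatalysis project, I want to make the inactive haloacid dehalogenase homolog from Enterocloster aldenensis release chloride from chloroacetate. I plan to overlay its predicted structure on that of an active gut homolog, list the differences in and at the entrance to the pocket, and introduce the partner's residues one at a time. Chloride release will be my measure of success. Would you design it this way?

Yes, I would. Comparing only active sites falls short when the goal is fluoroacetate defluorination. A transplanted active site can leave an enzyme unable to release fluoride, with residues elsewhere, including the C-terminus, helping to make the difference.

Your substrate is chloroacetate, though, and local changes are enough for that reaction in this homolog. A single substitution at the pocket entrance confers dechlorination, and your design covers that region. You have no need for tail swaps or a whole-sequence model. Make the point mutants and measure their chloride release beside the unchanged protein.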